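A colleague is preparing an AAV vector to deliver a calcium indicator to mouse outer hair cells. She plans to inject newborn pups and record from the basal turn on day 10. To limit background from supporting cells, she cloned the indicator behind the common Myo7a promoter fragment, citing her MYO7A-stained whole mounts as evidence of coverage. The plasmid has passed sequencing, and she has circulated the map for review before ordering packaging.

Borrowing the promoter of a good antibody marker is customary, but the antibody pools MYO7A isoforms, and this fragment represents only the canonical one. That isoform is abundant in inner hair cells, while in outer hair cells it fades from modest at the apex to almost nothing at the base. Basal cells apparently use a different transcription start. Viral delivery is no dependable cure, because vectors with this promoter express inconsistently in outer hair cells.

My recommendation is to change the promoter before packaging. She could use CAG, a floxed stop, the indicator and polyA in Gfi1-Cre pups, provided the cassette fits in AAV. For wild-type pups, Pou4f3 or Myo15 regulatory elements are candidates. None is guaranteed, so she needs a pilot, including a plain CAG reporter in the same capsid to confirm delivery.

On day 10, she should stain for the indicator and MYO6 and image apex, middle and base at fixed settings. For each hair cell type, she should record the percentage expressing and the indicator-to-MYO6 ratio. Glowing inner hair cells alone would not justify starting recordings.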